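**Lower the kanamycin dose for BolA overexpression**

The cyanobacterium *Fremyella diplosiphon* lyses at ordinary kanamycin doses when it carries the Gateway plasmid pPL2.7GW expressing bolA from the apcA promoter. SF33, the short-filament strain used as wild type, tolerates 50 µg/ml with empty pPL2.7 but less than a tenth of that with this construct, so using the usual dose costs you the culture. Early growth can also mislead. In the ΔrcaE mutant, cultures can grow at first on about 20 µg/ml, then lyse after a few subcultures.

Grow liquid cultures carrying this construct at 3.5 µg/ml kanamycin for SF33, its upper limit, and 6 µg/ml for ΔrcaE. These doses sustain both growth and overexpression. It isn't established that they exclude plasmid-free cells, so test an untransformed culture at the same dose. If it grows, monitor plasmid retention in your strain.

Follow each strain through several subcultures. A workable way to spot lysis is to pellet a sample at each transfer and look for blue or pink phycobiliproteins in the supernatant. Confirm overexpression at the final dose by immunoblot against an empty-vector control.

A possible explanation, which isn't established, is that stronger selection maintains more plasmid copies and pushes BolA to lethal levels. Alternatively, the insert, the Gateway backbone or BolA may weaken resistance, so that kanamycin itself kills the cells. Lowering the dose helps either way.

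These doses apply to this construct in these two hosts, and aren't established for wild-type UTEX 481. Other proteins may behave similarly in *F. diplosiphon*, but it isn't established whether the problem extends to other species, antibiotics, vectors, harmless inserts or chromosomal insertions.

For a new construct or host, passage overexpression, empty-vector and plasmid-free cells several times in twofold kanamycin dilutions, from the usual dose down to 1/32 of it. If your strain stays healthy and still overexpresses at the usual dose, keep that dose. If it lyses where empty-vector cells grow, choose a lower dose that sustains growth and overexpression while suppressing plasmid-free cells. If none does, monitor plasmid retention at a tolerated dose or rebuild the construct. This shows whether the dose is a problem, but not why.

A dose of 50 µg/ml remains right for SF33 carrying empty pPL2.7 and for cloning the bolA plasmid in *E. coli* DH5α. Keep the standard dose for any strain that already grows and overexpresses through repeated subcultures on it. For this apcA-driven bolA construct, go straight to 3.5 µg/ml in SF33 or 6 µg/ml in ΔrcaE.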